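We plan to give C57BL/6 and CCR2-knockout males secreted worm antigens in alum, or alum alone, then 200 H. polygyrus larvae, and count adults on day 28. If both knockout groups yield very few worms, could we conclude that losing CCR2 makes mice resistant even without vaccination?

Your count comes weeks after an injury that one strain may tolerate badly. A late measurement describes only the animals that last until then, and those may be the least affected. A low mean in alum-only knockouts could therefore come from a few lightly infected survivors, and you would be calling a vulnerable strain resistant.

At this dose, unvaccinated CCR2 knockouts can die with intestinal bleeding on days 7–9, as larvae leave the gut wall, whereas vaccinated knockouts survive and clear their worms. Why they die is unknown.

Pilot a few first, with agreed humane endpoints and close checks on days 6–10. If there are losses, compare larval establishment between genotypes on days 5–6, and reserve day 28 for comparing the two vaccinated groups, with wild-type alum controls verifying infection. Put survival next to every count, and enter a lost group as unavailable, never as zero.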